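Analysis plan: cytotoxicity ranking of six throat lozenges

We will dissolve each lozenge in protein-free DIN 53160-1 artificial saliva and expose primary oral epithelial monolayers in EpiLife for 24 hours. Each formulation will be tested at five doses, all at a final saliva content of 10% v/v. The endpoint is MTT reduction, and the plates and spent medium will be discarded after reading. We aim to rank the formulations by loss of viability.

**Suitability of the vehicle.** Protein-free saliva complicates work in this culture system when cytokines are measured. At 5–20%, it drives a dose-related IL-8 increase of as much as about 15-fold, and it raises IL-6 too. An IL-8 study would therefore favor 3D tissue. MTT viability, however, stays normal across that saliva range, and MTT is our sole readout. The monolayers and the 10% vehicle are suitable as planned.

**Controls.** Every plate will carry medium-only wells, 10% saliva vehicle wells, a cytotoxic positive control and cell-free wells for background absorbance. We will report the vehicle result relative to medium in the usual way.

**Calculation.** Percent viability will equal 100 × (treated absorbance − background) / (vehicle absorbance − background). Replicate wells will be averaged within each run, and independent runs will be the unit of analysis.

**Ranking.** We will fit a dose-response curve for each lozenge and estimate the concentration that halves viability. Formulations that never reach that point will be listed as exceeding the top dose. We will rank the rest by that concentration, with the lowest counted as most cytotoxic.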